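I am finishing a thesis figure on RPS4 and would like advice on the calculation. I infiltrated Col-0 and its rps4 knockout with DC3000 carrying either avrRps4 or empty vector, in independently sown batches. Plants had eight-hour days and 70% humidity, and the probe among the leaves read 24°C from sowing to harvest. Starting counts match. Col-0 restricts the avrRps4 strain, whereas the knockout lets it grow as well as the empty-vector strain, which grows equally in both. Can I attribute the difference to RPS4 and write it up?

Yes, the ordinary comparison will serve. This assay can mislead when Columbia plants are kept near 22°C, where SNC1 and other backup defenses can make an rps4 knockout look as resistant as its parent. A null result there calls for a warmer test. Your leaves were at 24°C throughout, however, and your knockout has no leftover protection that could hide the gene's role. Your resistant wild type also rules out excessive heat, so you need no extra temperature series.

1. Convert the final counts to log10 CFU per unit leaf area.
2. Within each batch and genotype, take the empty-vector mean minus the avrRps4 mean to obtain protection.
3. Subtract the knockout's protection from that of Col-0, and report the average across batches with a confidence interval.
4. State that RPS4 accounts for essentially all detectable AvrRps4-triggered protection in Col-0 at 24°C.

Experience with this mutant varies among laboratories, so plot your batches separately to check that they agree. If they do, go ahead with the figure.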